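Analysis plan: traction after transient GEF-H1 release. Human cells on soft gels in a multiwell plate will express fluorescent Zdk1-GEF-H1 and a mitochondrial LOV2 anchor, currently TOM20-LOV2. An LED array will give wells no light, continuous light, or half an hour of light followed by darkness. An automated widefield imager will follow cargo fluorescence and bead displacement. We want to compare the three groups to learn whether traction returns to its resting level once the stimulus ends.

Recapture will be verified in every cell of the light-then-dark group before its traction counts as a post-stimulus measurement. Darkness resets LOV2 quickly, but plain TOM20-LOV2 tends to aggregate and can leave GEF-H1 in the cytosol despite normal release. A well's light schedule therefore does not establish that its stimulus ended.

We will rebuild the anchor with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, unless a pilot at the intended exposure shows full recapture with the current one. The blue tag will be imaged last, since exciting it activates LOV2. Even with this anchor, roughly half the cells may fail, so we will track at least twice the number required.

The starting schedule will be 30 minutes of dim light near 427 nm, three decreasing steps over 10 minutes, and 33 minutes of darkness. About 3 µW is a microscope starting value, so the array needs its own calibration against release.

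Cytosolic cargo will be read as the minimum epifluorescence intensity in a region clear of the nucleus and dense mitochondria. We will not substitute TIRF, whose intensities can vary too much to pool. From bleach-corrected values before light, at full release and after darkness, we will calculate R = (F_lit − F_end)/(F_lit − F_base). One means complete recovery and zero means none. We will fix a cutoff before viewing traction, confirm mitochondrial return in the images, and inspect for aggregates. Decay fits will have a free rate and plateau.

Reversal of traction will be assessed only in passing cells, with exclusions reported per well. Whole-well averages would blend successes and failures into apparent partial relaxation, which could be misread as mechanical memory.

These expectations come from one cargo in one cell line, and the redesign's benefit is unquantified, so our pilot will set the final cell numbers.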